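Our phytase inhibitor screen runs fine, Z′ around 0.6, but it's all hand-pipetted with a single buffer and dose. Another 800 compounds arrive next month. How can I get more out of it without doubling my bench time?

I'd keep the single dose, drop any replicates from the first pass, and spend the saved effort on the hits. A Z′ of 0.6 supports single wells, so 800 compounds fit on ten 96-well plates with 16 controls each.

Have the compounds supplied in that layout, and add reagents with an electronic repeating multichannel or a borrowed bulk dispenser. Stagger plates so that starts and stops follow the same rhythm. Moving to 384 wells is worthwhile with a dispenser, but error-prone by hand. I'd skip pooling at this scale.

Keep substrate near Km if your signal allows, and add 0.01% Triton X-100 to suppress aggregators. Check Z′ on one plate before the delivery, since detergent can affect phosphate colour reagents.

Retest roughly the top 20 to 30 compounds in duplicate, at your usual pH and a second relevant one, such as 3 and 5.5. Include compound without enzyme to catch colour or contaminating phosphate, and compound with a phosphate standard to catch suppressed detection. Give the survivors eight-point dose curves, and if you use phytate, watch for metal salts and polycations that tie up the substrate.

That should add only a few plates. Set up a spreadsheet now that takes the reader export and returns percent inhibition and Z′, so the analysis takes minutes.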